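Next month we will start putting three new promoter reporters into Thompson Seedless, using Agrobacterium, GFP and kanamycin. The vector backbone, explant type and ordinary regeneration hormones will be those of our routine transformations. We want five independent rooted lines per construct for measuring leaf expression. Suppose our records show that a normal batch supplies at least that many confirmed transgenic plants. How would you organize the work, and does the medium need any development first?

Your records count confirmed transgenic plants, which means that the medium has already been judged on inoculated tissue under selection. That is the evidence you need to keep it.

Concern arises when a medium's only credential is regeneration of untransformed tissue. In Podarok Magaracha, for example, benzyladenine with indole-3-butyric acid regenerates most ordinary leaf explants, yet produces marker-positive callus and no transgenic plants after inoculation and kanamycin selection. More of that auxin is no help, while replacing it with about 0.4 mg/L indole-3-acetic acid gives occasional transgenic shoots. That advantage isn't established for Thompson Seedless, and your cultures have no such blockage. A new screen would spend hundreds of explants looking for what your medium already supplies.

I would organize the work as follows.

1. Prepare a normal batch of explants for each reporter, using your recorded yield of confirmed plants to check that the size covers five lines.

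2. Make up your ordinary regeneration medium with its present hormones and doses.

3. Inoculate, co-cultivate and select according to your routine, with the usual lighting, so that your records remain a useful guide.

4. Identify transgenic shoots as you normally do, labeling each by construct and source explant to keep track of independent events.

5. Elongate and root the shoots by your established procedure, then run your standard confirmation. Keep the count of confirmed plants distinct from the count of candidate shoots, because only the former goes toward your target.

6. Grow the confirmed lines under matching conditions and measure leaf expression.

Skip medium development and start all three constructs next month on the hormones you already use.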